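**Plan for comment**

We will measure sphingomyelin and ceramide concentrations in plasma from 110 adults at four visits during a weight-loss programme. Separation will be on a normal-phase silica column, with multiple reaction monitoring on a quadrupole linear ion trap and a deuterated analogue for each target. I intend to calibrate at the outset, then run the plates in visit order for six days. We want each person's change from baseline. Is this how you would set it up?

**Review**

I would change the calibration before anything else. Normal-phase assays like yours usually hold their slopes, but large batches can drift, and sphingolipids are affected most often. Matched deuterated standards are no guarantee against it. Were the slope to fall 15% by day six, unchanged final-visit samples would read about 15% low and resemble an effect of weight loss. Merging several curves into one fit would retain that apparent decline.

Please revise the plan as follows.

1. Put at least one full curve on each 96-well plate, with curves at regular intervals in the queue.
2. Distribute six pooled-plasma quality controls (QCs) across each plate. Keep each person's visits together, in shuffled order.
3. Reserve sealed aliquots of one calibration series and one pooled QC extract, and inject them at the beginning, midpoint and end.
4. For each lipid, chart slopes and QC area ratios by injection number. Work out QC concentrations from the opening curve and again from the nearest, using (area ratio − intercept) ÷ slope.
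5. Compare the two coefficients of variation, each calculated as 100 × standard deviation ÷ mean.

This scheme can roughly halve the coefficient of variation for sphingomyelin d18:1/18:1 measured against its d7 analogue. Your ceramides may gain a different amount, so compare each lipid's remaining scatter with the smallest change you need to detect.

Let the charts determine the processing. Changing slopes with flat QC ratios call for checking the calibrators, because recalibration could make matters worse. Stable reinjections with differences between plates call for checking preparation. Where slopes and QC ratios both remain within replicate scatter, keep one curve for these plates on this instrument. Where they rise or fall together, quantify every sample from its nearest curve before subtracting baseline.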